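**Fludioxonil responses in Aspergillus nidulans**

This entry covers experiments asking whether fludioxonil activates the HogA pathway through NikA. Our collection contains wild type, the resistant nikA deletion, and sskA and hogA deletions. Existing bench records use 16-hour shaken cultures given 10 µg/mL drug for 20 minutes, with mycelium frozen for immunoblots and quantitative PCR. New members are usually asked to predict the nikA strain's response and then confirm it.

1. Titrate against growth inhibition. Find the wild-type IC90, the concentration reducing growth by 90%, and treat wild type and the nikA deletion with vehicle and 1, 10 and 100 times that value. One customary high dose can bypass NikA and understate its role.
2. Judge dependence at the lowest doses clearly activating wild type, and report the range. Despite its resistance, the mutant may well respond partly at the top dose.
3. Include the downstream deletions at that top dose. Loss of induction without SskA suggests that the bypass enters at or above it.
4. Read phosphorylation and transcripts against both the strain's own vehicle and untreated wild type, because resting levels can shift.
5. Challenge unresponsive cultures with osmotic shock to show whether the pathway still works.
6. Assay growth separately, because strains that lose induction can remain sensitive.
7. Repeat the series after changing medium, culture age or timing. Plate IC90 values transfer only roughly to liquid, and the hundredfold figure rests on limited evidence.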